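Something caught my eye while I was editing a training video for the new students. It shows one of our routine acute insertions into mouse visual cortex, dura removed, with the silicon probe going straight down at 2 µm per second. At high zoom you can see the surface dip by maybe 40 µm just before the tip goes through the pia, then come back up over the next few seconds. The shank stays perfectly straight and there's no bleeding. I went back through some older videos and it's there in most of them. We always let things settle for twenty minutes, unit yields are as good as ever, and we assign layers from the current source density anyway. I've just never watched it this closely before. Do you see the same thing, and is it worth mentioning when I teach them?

What you're seeing is normal pial dimpling, and 40 µm is a small amount. The pia is tougher than the cortex beneath it, so it deflects until the tip punctures it, and the tissue then relaxes back. With a straight shank, no bleeding and good yields, there's nothing to change. Your twenty minutes of settling allows for residual movement, and assigning layers from the current source density takes care of any small depth offset.

It's worth a minute of teaching, because your video shows students what a good insertion looks like. I'd pause the clip there and make three points:

1. A small dip followed by recovery is expected. The rebound is a useful sign that the tip is through the pia, so they should watch the surface during entry.

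2. Manipulator travel isn't exactly depth in tissue. The brain moves a little too, which is one reason you wait before recording and identify layers physiologically.

3. A dimple that keeps deepening, or a shank that bows, means stop. They should back off, check for leftover dura, a dried surface or a damaged tip, and try a moist spot clear of vessels.

Add a scale bar and put frames from before contact, at the deepest dip and after recovery side by side, since movement this slow is easy to miss in real time.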